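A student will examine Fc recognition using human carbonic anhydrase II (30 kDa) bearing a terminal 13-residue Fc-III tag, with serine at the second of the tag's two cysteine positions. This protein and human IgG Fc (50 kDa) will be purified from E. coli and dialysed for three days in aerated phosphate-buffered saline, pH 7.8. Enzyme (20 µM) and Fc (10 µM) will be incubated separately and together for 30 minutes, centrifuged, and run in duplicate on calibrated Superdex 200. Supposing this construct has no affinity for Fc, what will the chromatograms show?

Let's ask what a gel filtration binding test relies on: each partner remains one species, so anything larger signals a complex. Ordinary Fc-III suits this because its two cysteines pair with each other. Our mutant leaves one exposed on a terminal peptide without an internal partner, since the enzyme's own cysteine is buried.

Would enough oxidise to matter? Even 10% dimer would be visible. We are allowing three days with oxygen at pH 7.8, without reductant or chelator, so thiolate and trace metals should produce substantial dimer, although we cannot predict the exact fraction. One reactive cysteine per molecule means dimers, with little scope for longer chains.

So enzyme alone should show monomer near 31 kDa plus a disulfide dimer near 63 kDa, which centrifugation will not remove. Fc alone should run near 50 kDa. The mixture should be the sum of those traces, with dimer overlapping Fc as an earlier shoulder or a broadened, apparently shifted peak. That could resemble binding, but there will be no new complex at roughly 80 to 110 kDa.

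We should compare the mixture with the summed separate traces and confirm the dimer on reducing and non-reducing gels. For a clean monomeric control, we can replace both cysteines, or reduce and cap the enzyme's thiol before mixing.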